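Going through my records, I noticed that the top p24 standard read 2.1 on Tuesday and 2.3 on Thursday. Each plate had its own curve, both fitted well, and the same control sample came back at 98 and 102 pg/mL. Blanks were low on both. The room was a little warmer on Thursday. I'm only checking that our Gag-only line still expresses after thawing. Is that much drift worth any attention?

No, that's ordinary plate-to-plate variation. A difference of about 10% in raw absorbance is easily explained by a warmer room or slightly longer development, and running a curve on each plate corrects for it. Your control came back within about 4%, which is very good agreement for an ELISA.

As long as the thawed line's supernatant reads clearly above a medium-only blank, it's still expressing and you can carry on. There's no need to repeat either plate. Keep including that control sample, and look into things only if it starts moving by more than about 15 to 20%.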